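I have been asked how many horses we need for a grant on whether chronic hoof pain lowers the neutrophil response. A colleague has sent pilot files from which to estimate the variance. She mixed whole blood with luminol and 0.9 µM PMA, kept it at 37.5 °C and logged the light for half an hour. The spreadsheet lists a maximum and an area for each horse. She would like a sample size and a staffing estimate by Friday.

Before calculating anything, I need to see when those maxima occurred. Horse blood under these conditions should peak around 50–60 minutes. Half an hour suits pigs or deer, which peak at 10–15, but here each "maximum" is probably just the last point on a rising curve. Its variance would mix differences in speed with differences in strength, and I would be powering the grant for the wrong quantity. I cannot recover the missing hour from these files, so I will request a fresh pilot.

1. We will start each assay within 30 minutes of bleeding and get a neutrophil count from that draw.
2. Each tube will receive 90 µl of 10⁻⁴ M luminol, 10 µl of heparinized blood and 10 µl of 10⁻⁵ M PMA. Its partner will receive buffer in place of PMA.
3. Both will stay dark at 37.5 °C and be read every 5 minutes for at least 90 minutes. This is the change that matters most.
4. I will check that the curves come down, and prolong the run if any tops out near the end. The expected timing has little evidence behind it, especially in healthy horses.
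5. I will divide every reading by the neutrophil count.
6. I will specify a whole-curve mixed model as the primary analysis, with a random intercept per horse and autoregressive errors. AIC will decide whether age belongs in it. Peak and area will be secondary, since they largely repeat each other.

Then I can simulate from that model to find how many horses would reveal the smallest difference we care about. I will try a range of variances, because a small pilot estimates them poorly. For staffing, each batch needs at least three times the recording time she has been allowing.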